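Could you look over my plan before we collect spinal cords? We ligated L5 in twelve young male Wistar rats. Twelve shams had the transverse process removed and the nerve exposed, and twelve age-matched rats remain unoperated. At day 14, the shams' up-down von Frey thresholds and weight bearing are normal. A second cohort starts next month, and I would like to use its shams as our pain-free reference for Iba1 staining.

Those shams may still overreact to painful forces, which neither test measures. In the next cohort, apply filaments up to about 100 g before surgery and on day 14, testing naive rats alongside. Grade responses from 0 (none) through 2 (withdrawal) to 4 (licking or biting). Calculate the area of the mean score curve above 1.2, from each paw's preoperative threshold upward. Compare its change in operated-side sham paws and naive paws, claiming recovery only if the difference's confidence interval excludes a meaningful excess. Results vary between laboratories, so check your own shams.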